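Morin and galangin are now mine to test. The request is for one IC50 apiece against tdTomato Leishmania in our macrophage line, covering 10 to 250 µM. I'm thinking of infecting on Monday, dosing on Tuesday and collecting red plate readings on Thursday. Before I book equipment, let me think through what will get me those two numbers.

Thursday's booking should be the microscope. Both compounds push up reader background at tens of micromolar, burying the dose response even with tdTomato. I can't assume a wash or a blank will uncover it.

I'll grow the cultures on chamber slides, stain with Diff-Quik and count amastigotes across 200–500 macrophages each. My index is percentage infected times parasites per infected cell. Inhibition is 100 × (1 − treated index/untreated index), and nonlinear regression gives each IC50. I'll use a plate reading only where I've demonstrated that the dose doesn't interfere.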